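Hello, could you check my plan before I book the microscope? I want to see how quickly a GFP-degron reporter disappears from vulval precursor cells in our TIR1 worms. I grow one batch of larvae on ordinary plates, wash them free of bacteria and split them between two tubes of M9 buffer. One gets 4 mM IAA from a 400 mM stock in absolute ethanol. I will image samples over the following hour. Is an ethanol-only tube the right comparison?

The standard design compares IAA with its solvent, and its weakness is that the groups can end up with unequal food. That happens when bacteria must grow on agar containing about 4 mM IAA or ethanol-dissolved NAA, where lawns tend to be poorer than on water-dissolved K-NAA. Your larvae are raised together and meet auxin only after their food has been washed away. There is no lawn to affect, so go ahead with IAA and your ethanol-only tube.

1. Match the solvent. Your final ethanol concentration is 100% × 4 mM ÷ 400 mM, so put 1% in the control.

2. Keep both tubes at the same temperature with the same agitation. Sample them together at 0, 30 and 60 minutes, so that time without food is equal.

3. Hold the imaging settings constant and outline the vulval precursor cells. Outlining whole animals would include gut autofluorescence and could understate the loss.

4. Subtract background, then divide each treated value by the control mean for that time. This gives the fraction of reporter remaining.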